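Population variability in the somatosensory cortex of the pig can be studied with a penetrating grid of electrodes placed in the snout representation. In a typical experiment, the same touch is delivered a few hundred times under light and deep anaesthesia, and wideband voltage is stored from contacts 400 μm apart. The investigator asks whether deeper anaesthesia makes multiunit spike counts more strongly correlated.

Whiten the voltages across channels before setting any spike threshold, and base the whitening on spike-free background. Median subtraction alone leaves regional fluctuations that can trigger several contacts at once. These events inflate count correlations while waveforms remain convincing, and their frequency may vary with anaesthetic depth.

Begin with live channels, high-passed at 300 Hz and median-subtracted, in a matrix X. Write their covariance as EΛEᵀ. The ZCA whitening matrix is W = E(Λ + εI)^(−1/2)Eᵀ, where a small ε guards against near-zero eigenvalues. Use WX to locate excursions beyond 3σ, omit those periods from X, and derive W afresh. Transform the complete record and detect negative peaks at a provisional 6σ. Exclude deflections over 20σ, and retain only the lower of two minima within 0.2 ms.

Experience with this technique is narrow, so verify it in each preparation. Coincidences within ±0.5 ms should settle near the partner channel's rate times 1 ms. If firing rates decrease, compare correlations at equal rates. Genuine submillisecond synchrony may be distorted.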